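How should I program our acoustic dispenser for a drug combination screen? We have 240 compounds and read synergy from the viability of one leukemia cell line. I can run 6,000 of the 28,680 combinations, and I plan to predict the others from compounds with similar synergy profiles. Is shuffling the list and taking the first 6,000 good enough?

I would pick 24 compounds at random and combine each with the whole library, including one another. That takes 5,460 combinations.

Recognizing similar drugs requires partners tested with both. Shuffling gives about 240 × 0.21², or 11, because overlap scales with coverage squared. The panel gives 24, which is probably why it can impute better when half or more of a matrix is missing.

Evidence from genetic screens is mixed, so verify this for drugs. Use your remaining 540 combinations on random nonpanel pairs, hide them from the model entirely, and compare them with its predictions.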